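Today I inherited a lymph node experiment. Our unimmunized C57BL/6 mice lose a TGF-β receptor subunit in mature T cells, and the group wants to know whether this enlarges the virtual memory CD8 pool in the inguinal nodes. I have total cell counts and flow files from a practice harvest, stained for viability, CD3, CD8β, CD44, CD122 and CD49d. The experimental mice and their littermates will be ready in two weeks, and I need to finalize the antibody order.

I should start with what else lands in a CD44hi CD122hi CD49dlo gate. In spleen, a sizable part consists of Ly49+ regulatory CD8 cells. TGF-β supports those cells while restraining virtual memory cells, so our deletion could push the two in opposite directions. The total might barely move even if the expansion we are looking for is real. Littermate controls will not rescue me, because the genotype itself changes the mixture.

The essential purchase is therefore clone 14B11, against Ly49C/F/I/H, in a color that nothing else uses. It mostly sees Ly49F on these cells, so I will order Ly49A and Ly49G2 antibodies to catch some that it misses.

My gating will run from live singlet lymphocytes through CD3+ CD8β+, CD44hi and CD122hi CD49dlo. I will then draw a Ly49 boundary, with naive CD8 cells showing me negative staining and NK cells showing me positive staining. I also need to compare CD122 brightness between genotypes, since dimmer cells could slip out of the gate without disappearing from the node.

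Each animal gets its own Ly49+ proportion, f. Multiplying its gate frequency by (1 − f) gives virtual memory cells, and multiplying by f gives the regulatory-enriched fraction. I will convert both to cells per node and compare each between genotypes. The practice files can only describe their sum.

How far can I trust this? The evidence is from spleen, and not every lab finds the same thing. I will test a fixed aliquot of node cells from each genotype for Helios, expecting strong enrichment on the Ly49+ side. Foxp3 would be no help, as it does not mark this population. Even if the check works, I will not call the fraction pure, because nobody has resolved what the Ly49+ Helios− cells are.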